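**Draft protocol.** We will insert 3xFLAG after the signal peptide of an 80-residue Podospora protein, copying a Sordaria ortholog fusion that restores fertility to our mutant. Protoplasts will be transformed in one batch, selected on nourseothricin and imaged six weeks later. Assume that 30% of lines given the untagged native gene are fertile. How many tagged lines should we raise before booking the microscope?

**Comments.** Any such number assumes that a labelled molecule behaves like the unlabelled one, and your only evidence comes from a relative. Labels have surfaces of their own, which can create or prevent contacts. Even a small dye marking tethered DNA can attract a protein's label and register as binding.

Here the danger is lost activity. A tag tolerated by one ortholog can, for unexplained reasons, abolish the function of another that is otherwise interchangeable, while leaving its destination unchanged. Your 30% could really be zero, and then no number of lines would suffice.

1. Build the planned fusion, a shorter-tag version and one tagged elsewhere. Maintain the Sordaria fusion.
2. Pilot nine lines each. Rounding up ln(0.05)/ln(0.7) gives this number, for a 95% chance of at least one rescuer if activity is unimpaired.
3. Quantify fertility against wild type, mutant and untagged complement. Drop constructs secreted intact by several lines without rescue.
4. Book imaging after seeing rescue. If every native fusion fails, use the Sordaria line and call it a surrogate.
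5. Check the location of untagged Podospora protein by fractionation and western blotting.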